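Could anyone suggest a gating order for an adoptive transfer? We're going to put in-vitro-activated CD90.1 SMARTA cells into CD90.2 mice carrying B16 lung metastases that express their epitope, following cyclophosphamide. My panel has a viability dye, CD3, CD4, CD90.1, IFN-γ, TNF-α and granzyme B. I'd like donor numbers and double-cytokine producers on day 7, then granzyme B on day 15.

Most people gate CD3, then CD4, then CD90.1, which discards the large fraction of donors that are CD4-negative by day 7 in this model. Those cells co-produce cytokines less often and, around two weeks, express granzymes more often. Your count and granzyme percentage would come out low, and your double-producer percentage high.

Go from live cells straight to CD90.1, drawing the line with mice that got no donor cells. Then display CD4 within that gate, using unstimulated samples for the proportions. Skip CD4 enrichment, and present every readout for all donors and both subsets.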